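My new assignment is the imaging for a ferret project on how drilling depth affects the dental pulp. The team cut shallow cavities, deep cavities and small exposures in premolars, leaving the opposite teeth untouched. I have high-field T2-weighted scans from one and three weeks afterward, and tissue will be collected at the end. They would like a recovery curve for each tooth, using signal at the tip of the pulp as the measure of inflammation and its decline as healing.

Before drawing curves, I need to see the untouched premolars. In young rat molars, healthy horns are routinely bright, and mildly inflamed ones look similar. If ferrets share that trait, the team would be plotting normal anatomy as injury. Falling signal worries me too, because a dark zone around an exposed rat pulp suggests severe inflammation. Our worst teeth could appear to heal fastest.

I will map the normal bright area at both time points and confirm cavity depth with micro-CT. Working through neighboring slices, I will then record whether each drilled tooth matches its control, has brightness extending further into the crown, or has a focal dark zone. Extent deserves the most attention, since inflammation can spread while peak signal barely changes.

To document darkening, I will divide the maximum in a small pulp region under the cavity by the deep masseter maximum on that slice, after requesting T2 maps to check muscle stability.

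None of this is established for drilled ferret teeth. Held-out intact teeth must score negative, and matched histology must agree, before I call anything recovery.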